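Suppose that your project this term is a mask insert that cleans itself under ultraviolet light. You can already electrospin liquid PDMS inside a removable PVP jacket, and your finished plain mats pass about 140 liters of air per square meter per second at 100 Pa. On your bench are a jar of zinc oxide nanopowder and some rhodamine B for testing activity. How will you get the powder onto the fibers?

Finish making the fibers before they ever meet the powder. Give them 24 hours at 100 °C, then strip the jacket with three ethanol washes. Now submerge them in isopropanol carrying 0.1–0.35 mg/mL ZnO, shine 365 nm light at 5 mW/cm² for two hours, rinse, dry and remeasure airflow. You will be tempted to mix the powder into the jacket instead. That gives lovely fresh fibers, because the jacket props them up. Once it is gone, you can be holding a sheet that nobody could breathe through, containing barely one percent oxide.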